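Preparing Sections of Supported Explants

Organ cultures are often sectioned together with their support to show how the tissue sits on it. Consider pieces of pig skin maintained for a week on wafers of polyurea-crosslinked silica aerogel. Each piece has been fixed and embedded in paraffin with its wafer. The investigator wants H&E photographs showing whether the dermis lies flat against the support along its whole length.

Collect these sections on glass coated with egg albumin, which can hold the wafer through H&E and coverslipping. Although the aerogel withstands embedding and cutting, it readily comes off Superfrost, silane and poly-L-lysine slides early in staining. The skin is then left beside an empty space, and its contact with the support cannot be judged. Support for albumin is limited and may not extend to explants, so stain one spare section first. Confirm that the wafer is visible both before dewaxing and under the finished coverslip.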